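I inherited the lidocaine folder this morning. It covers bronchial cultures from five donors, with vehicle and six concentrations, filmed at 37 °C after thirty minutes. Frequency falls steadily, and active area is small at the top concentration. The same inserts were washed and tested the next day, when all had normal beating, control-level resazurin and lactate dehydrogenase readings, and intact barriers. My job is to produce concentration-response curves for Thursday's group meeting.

A rushed fit would understate harm if some of these concentrations had killed the cultures. Dead tissue can still produce pixel fluctuations, which feed both active area and frequency, so an area filter can let false readings through. That requires lethal damage, though, and these very inserts were beating normally the next day with healthy metabolism, membranes and barriers. They were alive when filmed. I am looking at reversible ciliary inhibition, and the standard analysis will do.

First, I will confirm that the frame rate and analysis settings were the same across recordings, and discard any clips spoiled by drift or poor focus.

Second, I will average active area across the fields of each insert. The small values at the top concentration stay in, since they show how much beating the drug suppressed.

Third, I will take frequency from fields whose active area is above our usual noise floor, watching the sparse ones to confirm that cilia are moving. If an insert has no measurable beating, I will enter its frequency as not quantifiable. Entering zero would claim a measurement that the camera did not make.

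Fourth, I will express each insert's result as 100 × treated/vehicle, using the control mean for its own donor and run. Fields from one insert will not count as separate replicates.

Fifth, I will fit each readout against log concentration, account for donor, and inspect the residuals. If the data define the curve well, I will give its midpoint with a confidence interval. If they do not, I will give the highest concentration without an effect and the lowest with one.

Thursday's slide will show both curves across the full range, with a sentence saying that beating returned after washout. I have no reason to exclude any insert for toxicity or to request further assays.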